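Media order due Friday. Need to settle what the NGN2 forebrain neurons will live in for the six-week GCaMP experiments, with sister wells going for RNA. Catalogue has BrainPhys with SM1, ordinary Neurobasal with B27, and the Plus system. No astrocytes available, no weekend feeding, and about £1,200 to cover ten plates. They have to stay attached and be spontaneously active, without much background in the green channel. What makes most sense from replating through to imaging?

I'd start in Neurobasal/B27, then move to BrainPhys/SM1, which better supports spontaneous firing. Choose both supplements without vitamin A, since retinoids can shift forebrain identity. Plus is the fallback if survival or activity is poor, but wait until a week after replating, as it can push younger neurons toward a posterior identity even after forebrain patterning. Check FOXG1, TBR1 and off-target HOXA1 in your RNA wells.

- Replate at about 100,000 cells/cm² on well-rinsed 0.1% PEI followed by 10 µg/mL laminin. Include GlutaMAX, 10 ng/mL each of BDNF and NT-3, and ROCK inhibitor overnight.
- From day seven, introduce BrainPhys through half changes on Monday, Wednesday and Friday. Keep the growth factors, add 1 µg/mL laminin weekly, and give extra volume on Fridays.
- Image in BrainPhys Imaging Optimized after 30 minutes' equilibration, since riboflavin gives green background even without phenol red. HEPES-buffered saline with glucose, 2 mM calcium and 1 mM magnesium is cheaper for short sessions.
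- Give RNA wells identical changes, because fresh medium induces activity genes.

Ten plates at 12 mL each need about 1.5 litres with spare, so order 500 mL Neurobasal and a litre of BrainPhys. The budget is tight if it includes growth factors and laminin, in which case use saline for imaging.

Without astrocytes, synchronised bursts may be weak or late, so check activity at week four. If wells are quiet, a KCl pulse in a spare one will confirm the sensor works. Fill unused outer wells with PBS to limit weekend evaporation.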